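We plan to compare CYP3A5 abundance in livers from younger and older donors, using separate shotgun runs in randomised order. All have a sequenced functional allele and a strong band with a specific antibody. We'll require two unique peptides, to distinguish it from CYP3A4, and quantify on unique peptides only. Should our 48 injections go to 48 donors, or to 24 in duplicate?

Instrument drift is the usual objection to single injections, but randomising keeps it from lining up with age.

A two-peptide rule within a close family does make me pause. Samples lacking a gene can show several of its unique peptides, possibly through carryover or misassignment. Nonproducers could then be counted as producers, and you would have fewer useful donors than you thought.

That mistake requires a sample without the protein, though, and sequencing and antibody evidence establish that you have none. Keep your identification rule and count every donor as a biological replicate. Use 48 donors once each, ideally 24 per age group, because extra people reduce uncertainty from both biological and technical variation.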